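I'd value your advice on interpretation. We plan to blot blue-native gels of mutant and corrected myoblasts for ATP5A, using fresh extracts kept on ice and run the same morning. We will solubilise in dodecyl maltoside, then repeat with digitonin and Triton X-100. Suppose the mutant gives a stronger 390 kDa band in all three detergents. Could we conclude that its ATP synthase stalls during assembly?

Many reviewers would ask about freeze–thaw damage, but your extracts will never be frozen. My concern is that all three tests pass through one separation, which you are trusting to leave the complex whole. Whatever a processing step strips away can look as though it was never there. Plant microscopists face this when they make briefly fixed rice leaves transparent: some fluorescent proteins fade while others persist, possibly because fixative penetrates poorly, and positive cells get scored as negative.

Your shared step is exposure to Coomassie G-250, which can itself pull F1 off Fo. The freed F1 runs near 390 kDa, just like a true intermediate, so assembly reads too low. The splitting is partial and varies among samples, which means you can't subtract the corrected line as background. Your mutant might build a complete enzyme that merely breaks more readily in dye.

So no, you couldn't yet, because detergent controls that all retain Coomassie cannot exclude its effect. Base the measurement on high-resolution clear-native PAGE. Leave the dye out entirely, and put 0.05% sodium deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. Divide holoenzyme signal by total ATP5A in each lane for a semi-quantitative estimate. Then divide one mutant extract between the two gel systems. Excess F1 that persists without Coomassie would support a real defect, whereas F1 confined to the blue gel would point to the dye.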